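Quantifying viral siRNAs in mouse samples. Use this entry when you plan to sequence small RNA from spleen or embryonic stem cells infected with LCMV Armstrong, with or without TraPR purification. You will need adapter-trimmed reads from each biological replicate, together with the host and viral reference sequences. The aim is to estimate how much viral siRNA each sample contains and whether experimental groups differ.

1. Flag reads that begin at any segment terminus with a non-templated 5′ G, seen as a trailing C in reverse-strand records. To find them, map with complete termini and soft-clipping, and check whether the reference already carries the G. These reads produce a 20-nt peak in spleen, while 21-nt terminal reads in stem-cell TraPR libraries may inflate a plain siRNA count.

2. Tally 21–23-nt viral reads with and without the flagged set, per million 18–32-nt reads, and compare length peaks in every replicate. This reveals whether your answer depends on those reads, though not what made them.

3. Examine 22-nt phasing both ways on each strand, in the terminal 100 nt and segment-wide. Whole-segment analysis can bury a terminal signal. Require further steps inward, because any terminal stack shares one register.

4. Retain the flagged reads in your files. They could include real siRNAs, and filtering has not been shown to improve the estimate.

5. Report both counts if removal alters a conclusion. If it alters none, use the ordinary count.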